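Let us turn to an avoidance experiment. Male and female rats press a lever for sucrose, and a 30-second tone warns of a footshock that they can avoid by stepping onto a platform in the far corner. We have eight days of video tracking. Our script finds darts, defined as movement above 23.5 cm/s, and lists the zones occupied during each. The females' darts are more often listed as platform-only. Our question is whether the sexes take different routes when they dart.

Notice that the zones were read only while the rat was above 23.5 cm/s. At that speed, a dart lasting 300 ms covers about 7 cm, less than the rat's body length. She can leave the lever at a walk, sprint the last stretch and be scored platform-only. A male who sprints earlier on the same route gets another label. The apparent difference in routes could vanish once you see the whole movement.

First, detect darts as before, merging fragments less than 0.8 s apart. Take counts, speeds and durations from these bouts.

Second comes the step that matters most. Cut out the track from one second before onset to one second after offset, and plot before, during and after in three colors. Now label every dart twice, once from the bout and once from this longer path, as platform, lever, both or neither. Crossing neutral floor does not change a label.

Third, fit a multilevel multinomial model to each set of labels: log[P(category)/P(neither)] = sex × day + a rat-specific intercept and day slope. Compare predicted probabilities, because the coefficients can mislead if one sex rarely scores "neither."

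Fourth, test your window, since there is little evidence on the best width or the usual size of the undercount. See when dart-aligned speed returns to baseline, confirm that on video, and rerun at half and double the width. Longer paths touch more zones anyway, so compare them with equally long non-dart windows matched for rat, tone period and starting zone. Flag any window containing a shock or another dart, and make sure both sexes had the same size of chamber and platform.

Finally, report both analyses. One tells us where rats move fast, and the other tells us which route they were on. If you want to say they ran to safety, check that the lever came before the platform, because "both" has no direction.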